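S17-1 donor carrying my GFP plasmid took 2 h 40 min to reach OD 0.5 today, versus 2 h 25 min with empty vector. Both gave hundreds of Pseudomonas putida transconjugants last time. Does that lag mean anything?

No, that almost certainly means nothing. Fifteen minutes is about a 10% difference, or roughly half a doubling for E. coli, and a slightly smaller inoculum or an older overnight culture would easily produce it. Even if it turns out to be reproducible, a small cost from expressing GFP is normal, and hundreds of transconjugants tell you that the donor does its job.

Go ahead with the mating exactly as you did last time. Use both donors at about the same OD, wash off the antibiotic gently, and keep the same ratio of donor to recipient. If you'd like them ready together, start the GFP culture fifteen minutes earlier, although anywhere between OD 0.4 and 0.6 is fine.

I'd only look further if the gap grew to an hour or more, transconjugant numbers fell tenfold relative to the empty vector, or colonies that should be green came up dark. In that case, restreak the donor from the freezer and sequence the plasmid. When you screen the P. putida colonies, compare them with the empty-vector ones, because the native pigment pyoverdine also fluoresces and can pass for weak GFP.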